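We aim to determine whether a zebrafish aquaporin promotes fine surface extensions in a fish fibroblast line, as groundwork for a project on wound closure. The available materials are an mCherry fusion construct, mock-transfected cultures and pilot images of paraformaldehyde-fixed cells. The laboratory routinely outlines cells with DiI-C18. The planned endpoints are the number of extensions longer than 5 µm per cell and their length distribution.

The primary measurement will use mCherry. The comparison group will express mCherry on a membrane protein confirmed to reach the surface without generating tubules. DiI will not define the endpoints, because incomplete filling of induced tubules could push them below the cutoff mainly in aquaporin cells, despite equal staining.

Preparation will be decided before data collection. Both groups will be traced in mCherry while alive and after fixation. Paraformaldehyde can shorten extensions or eliminate roughly half, and comparing two labels in fixed cells cannot expose this loss. A reduction in either endpoint will commit the study to rapid, low-light live imaging.

Should fixed samples pass and a common stain be needed, we will use NBD-C6-sphingomyelin, which extends farther into tubules. Its advantage rests on qualitative evidence from a different protein, so we will trace both channels independently. We will divide stain counts by tag counts, and stained lengths by tagged lengths for matched tubules. The stain will be rejected if either ratio is below one by more than repeat-tracing error.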